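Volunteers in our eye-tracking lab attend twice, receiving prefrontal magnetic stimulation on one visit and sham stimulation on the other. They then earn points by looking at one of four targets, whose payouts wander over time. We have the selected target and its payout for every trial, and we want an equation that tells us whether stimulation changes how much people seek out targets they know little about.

A quick fit that credits only the last choice with a repetition bonus could miss a real fall in exploration. To see why, build up each glance from three influences.

The first is expected payout μ, tracked by a Kalman filter.

The second is habit. Let c_i be 1 when target i is selected and 0 otherwise. If each selection's influence fades geometrically, H_i(t) = αΣ_{k≥1}(1 − α)^(k−1)c_i(t − k). Equivalently, starting each visit at zero, H_i ← H_i + α(c_i − H_i).

The third is uncertainty U, approximated by counting distinct other targets selected since this one. Together they give

P(i) ∝ exp[β(μ_i + φU_i + ρH_i)].

A last-choice bonus forces α = 1. Because recent targets have low U, the discarded habit drags φ downward. Stimulation that weakens habit then lifts the estimate, offsetting a true decline.

Therefore, fit hierarchical stimulation shifts on both ρ and logit α, alongside β and your target, φ. Cross-validate the count against Kalman uncertainty, which it can match or beat. Evidence for masking is limited, so simulate habit-only changes and confirm that φ stays put.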